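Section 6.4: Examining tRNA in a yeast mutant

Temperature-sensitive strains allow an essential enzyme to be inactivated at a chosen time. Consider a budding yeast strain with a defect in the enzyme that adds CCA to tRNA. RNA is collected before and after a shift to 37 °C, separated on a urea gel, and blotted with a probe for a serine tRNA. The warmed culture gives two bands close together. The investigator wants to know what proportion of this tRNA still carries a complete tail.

Calling the upper band complete could turn a true 30% into a reported 70%. Shorter tRNA does not always run faster. In starved Trypanosoma brucei, CCA-less threonine tRNA runs above the intact form on 8% polyacrylamide with 7 M urea. The order for a yeast tRNA must be determined experimentally.

Deacylate the RNA, ligate an adapter using a splint that requires complete CCA, and blot beside an unligated sample. The band that shifts away is intact. Once tail sequencing and the time course agree, divide its unligated signal by the sum of both bands.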